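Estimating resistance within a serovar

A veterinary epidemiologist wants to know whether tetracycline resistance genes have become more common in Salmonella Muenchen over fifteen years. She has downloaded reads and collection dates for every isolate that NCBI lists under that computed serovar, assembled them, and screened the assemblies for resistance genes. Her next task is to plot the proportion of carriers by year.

The denominator needs checking first. A stored serovar may not reproduce even with the program that generated it. Conflicts can concentrate in one related serovar, which could create a false trend if its resistance and sampling years differ. Allow for several percent, but measure this, since evidence across serovars is thin.

Rerun SeqSero2 on every isolate, adding bettercallsal on reads and SISTR on assemblies. For each pair of sources, divide matching calls by isolates compared. Sort conflicts by alternative serovar and antigen, separating incomplete formulas and probable mixtures.

Build a tree of the disputed locus (fliC, fljB or rfb) with undisputed isolates and confirmed references. Cluster core genome MLST (cgMLST) allele profiles and, separately, gene content. Remove a group when local calls, the tree and clustering all contradict its stored name. Do so even if SISTR's cgMLST label says Muenchen, because the nearest reference can have different antigens.

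Plot the trend with and without groups questioned only by genome similarity, noting that Muenchen filed under other names was never sampled.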